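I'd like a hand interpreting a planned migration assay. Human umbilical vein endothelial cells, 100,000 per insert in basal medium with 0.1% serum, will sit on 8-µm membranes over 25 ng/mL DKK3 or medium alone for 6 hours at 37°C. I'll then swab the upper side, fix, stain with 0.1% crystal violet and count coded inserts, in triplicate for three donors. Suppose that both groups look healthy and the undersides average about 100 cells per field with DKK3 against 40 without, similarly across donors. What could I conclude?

My first question is whether 100 cells against 40 could arise without any difference in movement. If DKK3 stimulated division, the cells would need about 1.3 extra doublings in six hours. These cells take roughly a day to double in full growth medium, so even that pace against a completely arrested control would give only about 1.2-fold. In 0.1% serum I would expect less.

Survival deserves a separate look, because endothelial cells do suffer in low serum. To explain the result, though, about 60% of the control cells would have to die or detach while the treated cells were spared. I would roughly expect losses of a few percent to perhaps 20% this early, and losing more than half would be hard to square with healthy-looking controls. Even generous allowances for division and survival together give only about 1.5-fold.

Could the assay be running out of cells or space? Assuming a 24-well insert of about 33 mm² and a field of roughly 0.5 mm², 100 cells per field means about 7,000 have crossed, or 7% of those seeded. That leaves plenty above and room below, and any crowding would tend to shrink the difference.

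I also wonder how long the gradient lasts. A protein of this size diffuses roughly a millimetre in six hours, against a few millimetres of liquid above the membrane. Some gradient should persist, but DKK3 will reach the cells early, so they could be moving more actively as well as moving towards it.

I would conclude that 25 ng/mL DKK3 increases the migration of these cells across the membrane about 2.5-fold over six hours, consistently in three donors. Division and survival are not plausible explanations for an effect that large. Only if I wanted to claim directional chemotaxis would I add inserts with equal DKK3 on both sides.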